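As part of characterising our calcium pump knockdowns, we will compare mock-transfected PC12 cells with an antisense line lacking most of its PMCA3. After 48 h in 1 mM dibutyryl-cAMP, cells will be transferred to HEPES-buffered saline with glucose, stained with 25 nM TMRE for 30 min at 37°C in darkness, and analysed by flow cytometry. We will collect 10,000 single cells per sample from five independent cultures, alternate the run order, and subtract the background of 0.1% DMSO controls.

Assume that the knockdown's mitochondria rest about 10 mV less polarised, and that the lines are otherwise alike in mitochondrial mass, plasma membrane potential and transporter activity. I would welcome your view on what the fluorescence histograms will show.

The size of the shift follows from the Nernst relation. At 37°C, TMRE accumulation changes tenfold per 61.5 mV, so a 10 mV depolarisation leaves mitochondria with about 69% as much dye. Mitochondrial mass, plasma membrane potential and efflux are the main other things that could separate the lines, and you have assumed those equal.

Self-quenching would not cancel between them, because the more polarised mock mitochondria hold more dye and would lose proportionally more signal. However, 25 nM is in the range normally used for non-quenching measurements. To erase the difference, fluorescence would have to stay flat over a roughly 45% increase in dye content, and to reverse it, fluorescence would have to fall. Brightening through unquenching is chiefly a transient response when heavily loaded cells are acutely depolarised, whereas yours load at their resting potential. At most, I would expect slight compression of the difference.

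The background does not cancel completely either. DMSO controls remove each line's autofluorescence, but not TMRE bound outside mitochondria. Even if equal in both lines, that signal pulls the ratio towards one. If it were roughly 10 to 20% of the mock signal, the ratio would rise from 0.69 to only about 0.72 to 0.75.

You should therefore see the knockdown histogram shifted to the left, with a background-corrected median roughly 70 to 75% of mock. On a logarithmic axis this is a modest displacement of about 0.12 to 0.16 decades, so expect two similarly shaped, substantially overlapping peaks, both well above the DMSO controls. A uniform 10 mV change should move the whole population without creating a separate dim one.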